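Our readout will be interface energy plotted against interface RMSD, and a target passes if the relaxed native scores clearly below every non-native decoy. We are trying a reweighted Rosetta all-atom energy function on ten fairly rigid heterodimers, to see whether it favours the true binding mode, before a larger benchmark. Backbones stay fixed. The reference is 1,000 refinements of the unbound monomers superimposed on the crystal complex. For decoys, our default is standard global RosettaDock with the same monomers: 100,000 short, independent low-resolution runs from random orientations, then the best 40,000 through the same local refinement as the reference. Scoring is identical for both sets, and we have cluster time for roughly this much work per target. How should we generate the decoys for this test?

The pass criterion is a claim about the lowest-energy wrong poses, so the test is only as demanding as the search that finds them. Several possible biases are already handled. Both sets use unbound monomers, so the reference inherits no bound backbone or side chains. Scoring and refinement are identical, and fixed backbones are reasonable for fairly rigid partners.

The sampling effort is less even. The native basin is supplied in advance and refined 1,000 times, whereas a false basin must be discovered and may then be refined only once. All-atom energies are sensitive to small shifts and side-chain packing, so one refinement will seldom reach the bottom of a basin.

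Could 100,000 starts make up for that? A few hundred contact patches on each partner and a few dozen twist angles give millions of distinguishable poses. Short runs will gather some of these into common minima, but they are guided by a coarse score that cannot see atomic fit. Keeping 40,000 does not recover tightly packed alternatives that were never visited. I would therefore expect the default to miss many of the strongest competitors, and the native could win clearly even if the reweighted function has deeper false minima. The plot would look like a success, so this error would carry into the larger benchmark unnoticed.

More independent runs would exceed the budget, but the same time can be spent better. An FFT docking search covers rigid-body space systematically on a grid, at comparatively little cost, and favours the complementary surfaces that make difficult decoys.

I recommend replacing the default with a dense FFT search using the same unbound monomers. Cluster the results and give about 2,000 diverse, high-ranking poses ten refinements each under the reweighted function. Then give the twenty best distinct non-native basins 1,000 refinements each, matching the reference and keeping the total at 40,000. Classify poses by interface RMSD after refinement, so that any which converge on the native are not counted against it.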